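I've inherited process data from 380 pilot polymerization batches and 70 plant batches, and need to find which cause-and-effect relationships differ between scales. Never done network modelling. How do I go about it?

Start with regression guided by process knowledge, since 70 plant batches are too few to learn a reliable network from scratch.

Make one row per batch and, with a process engineer, choose 15 to 25 variables measured comparably at both scales. Order them in time: raw materials, charges and setpoints, reaction behaviour such as peak temperature, then product properties such as molecular weight. Sketch which could affect which. That sketch is your initial network.

Using all 450 batches, regress each downstream variable on its plausible causes, scale, and each cause's interaction with scale. The interaction tells you how much that effect differs at the plant. Include grade and campaign, check for curvature, and compare only overlapping operating ranges. Rank differences by practical size and confidence interval, controlling the false discovery rate at about 10%. Heat removal and mixing are good places to look first.

If the sketch is too uncertain, the free program Tetrad can suggest links. Run its FGES search with your time order as tiers and 200 bootstraps (refits on batches redrawn with replacement), then test links found in over half the runs at either scale as above, starting with the largest frequency gaps. For pilot-only links, bootstrap both scales at full size, since shrinking the pilot set hides real links. For plant-only links, also try comparing against random sets of 70 pilot batches, which can widen the gap without losing plant information.

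Watch for tightly controlled plant variables, which can look irrelevant because they barely move, and operator corrections, which can reverse apparent effects. Confirm your best few findings with deliberate trials before changing the process.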